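Half-sized bands on a native gel are easily misread as proof that cross-linking has destroyed a complex. It may still be assembled in the tube, with a weakened joint that possibly gives way only during electrophoresis.

Blank sites on images of antibody-coated influenza antigen can mislead too. Weakly binding antibody fragments possibly detach while the sample is purified. Both readouts show what withstood separation, which may be less than what existed.

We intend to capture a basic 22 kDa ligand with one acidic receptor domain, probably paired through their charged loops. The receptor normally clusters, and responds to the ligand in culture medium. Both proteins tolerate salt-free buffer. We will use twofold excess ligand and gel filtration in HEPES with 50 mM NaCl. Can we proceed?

This plan also asks a reversible contact to withstand separation, where any partner that lets go is left behind.

- The charged loops match the weakened joint and the weak antibody grip.
- The column matches electrophoresis and purification.
- Salt adds a strain of its own by screening the attraction.

We could wrongly conclude that the two never bind.

Revise the buffer before proceeding. Even 50 mM can be tenfold too much: a functional complex may hold at 5 mM NaCl and largely dissociate at 10 mM. Treat these values, drawn from one pair, as starting points. Dialyze, incubate and run in 20 mM HEPES, 5 mM NaCl, pH 7.2. Sacrifice free ligand to the resin if necessary, but require co-elution, since disappearance proves nothing. Then seek the complex without a column, by native mass spectrometry near 5 mM ammonium acetate.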